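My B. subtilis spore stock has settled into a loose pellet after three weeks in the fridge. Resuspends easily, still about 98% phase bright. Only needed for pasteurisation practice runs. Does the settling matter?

No, the settling doesn't matter. Spores are dense and sink in water, and a pellet that resuspends easily and is still 98% phase bright is what a healthy stock looks like.

For your practice runs, the main thing is to get the same number of spores into each tube:

1. Vortex for about 30 seconds, until no pellet remains, and mix again just before each aliquot.
2. Include an unheated control in every run, so that survival is measured against that day's count.
3. Start timing when a thermometer in a matching blank tube reaches temperature, and cool the samples on ice afterwards.

Expect little or no kill at ordinary pasteurisation settings, such as 63°C for 30 minutes or 72°C for 15 seconds. Counts may even rise slightly, because mild heat activates spores. If you want a survival curve to practise on, try 90 to 95°C and sample over an hour.

The stock should keep for months in water at 4°C. Check it under phase contrast occasionally, and wash it in cold sterile water if dark spores or debris start to build up.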